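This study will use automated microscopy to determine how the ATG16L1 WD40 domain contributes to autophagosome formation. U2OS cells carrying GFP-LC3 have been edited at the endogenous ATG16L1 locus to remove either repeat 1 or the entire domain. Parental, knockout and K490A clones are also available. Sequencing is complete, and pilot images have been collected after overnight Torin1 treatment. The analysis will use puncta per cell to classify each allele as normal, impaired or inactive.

Classification will depend on response timing and basal turnover. An overnight image is insufficient because whole-domain deletion can postpone induction by hours and suppress resting degradation while permitting a late response. We predict that repeat 1 deletion will be more severe, since an incomplete propeller essentially abolishes canonical lipidation. K490A should preserve the Torin1 response.

After confirming comparable ATG16L1 abundance, we will image at 0, 1, 3, 6, 12 and 24 hours. Flux will be estimated as puncta with bafilomycin minus puncta without it, and verified by LC3-II blotting because aggregates also form puncta. Delayed flux will count as impaired, and knockout-like flux throughout as inactive.

Basal degradation will be compared directly across untreated clones, 12 hours after an 18-hour azidohomoalanine labeling and two-hour chase. Excess retention will exclude a normal classification. FIP200, WIPI2 and ATG5 co-immunoprecipitation will precede and follow induction, since repeat loss can prevent FIP200 binding without removing its site.

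Support for these predictions is limited, and laboratories differ on whole-domain deletion, so we will test each in independent clones.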